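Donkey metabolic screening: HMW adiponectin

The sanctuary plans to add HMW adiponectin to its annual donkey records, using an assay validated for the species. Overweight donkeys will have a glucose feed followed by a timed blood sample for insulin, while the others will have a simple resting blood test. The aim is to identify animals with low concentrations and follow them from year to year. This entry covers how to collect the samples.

1. Draw HMW adiponectin before any glucose feed. In horses and ponies, the median is roughly 20–50% higher two hours into an in-feed glucose test. Donkeys may or may not respond alike, but a similar rise could conceal the low values being sought.

2. Standardise the preceding hours. Use the horse and pony routine of three hours without hay or concentrates for every donkey, so that groups and years are comparable.

3. Keep the timed sample for insulin, which needs the challenge.

4. Before accepting post-feed plasma for HMW, assay paired pre-feed and post-feed donkey samples on one plate. Compare the within-animal differences with the smallest change you would act on. A narrow confidence interval around zero supports using it for group averages, whereas a nonsignificant result in a few donkeys does not.

5. Do not borrow a correction factor from horses and ponies. Their changes vary, and about a third show no rise.

6. Record the timing with each result, and base each donkey's yearly trend on resting values alone.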